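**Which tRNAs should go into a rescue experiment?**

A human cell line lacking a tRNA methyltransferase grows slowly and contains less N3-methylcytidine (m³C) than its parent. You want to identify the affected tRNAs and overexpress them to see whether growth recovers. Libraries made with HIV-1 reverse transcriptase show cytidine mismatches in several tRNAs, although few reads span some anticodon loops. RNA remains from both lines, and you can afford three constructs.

The usual approach is to trust the error-prone enzyme and rank its mismatch differences, but a true substrate can drop off the list when cDNAs stop at m³C. Neither low fidelity nor skill at bypassing m¹A establishes which enzyme reads m³C best.

**Remake the libraries with ProtoScript II.** This M-MuLV derivative generally stalls less at m³C than HIV-1 RT while misincorporating heavily. Spike in synthetic m³C RNA, attach the 3′ adapter, and prepare untreated and AlkB D135S-treated portions. Extend in the manufacturer's buffer containing 1 mM dNTPs and 10 mM DTT for one hour at 42 °C and 16 hours at 35 °C. Attach the second adapter to the cDNA to preserve stops.

**Verify the change.** The ranking has limited support across buffers and sequences. Compare enzymes on the spike-in, dividing mutated read-through reads by all reads reaching the site, stops included.

**Choose the constructs.** Keep parental sites with at least 20 reads, 20% mismatches and a halving of that rate after AlkB. Favor tRNAs whose signal falls reproducibly in well-covered knockout libraries, and confirm unfamiliar sites independently.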